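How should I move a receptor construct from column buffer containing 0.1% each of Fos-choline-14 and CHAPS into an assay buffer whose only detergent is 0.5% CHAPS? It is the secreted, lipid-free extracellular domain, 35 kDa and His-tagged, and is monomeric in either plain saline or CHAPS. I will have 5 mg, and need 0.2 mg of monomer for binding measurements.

**Best answer:** Handling losses hardly matter when you have twenty-five times what you need. The step to think about is withdrawing a strong dispersant in favour of a weak one, since proteins that depend on the strong one to stay apart may end up clustered.

Full-length melatonin receptor MT1 forms oligomers in CHAPS-rich mixtures, probably as incompletely dissolved lipid-protein complexes. It is therefore purified with only 0.1% CHAPS and at least as much Fos-choline-14. That problem requires a protein that needs dispersing. Yours has no membrane-spanning region or lipid, and stays single without detergent.

An ordinary exchange will do, with no Fos-choline-14 retained. Bind the domain to nickel resin, wash with about twenty column volumes of the 0.5% CHAPS buffer, elute with imidazole, and desalt into your assay buffer.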